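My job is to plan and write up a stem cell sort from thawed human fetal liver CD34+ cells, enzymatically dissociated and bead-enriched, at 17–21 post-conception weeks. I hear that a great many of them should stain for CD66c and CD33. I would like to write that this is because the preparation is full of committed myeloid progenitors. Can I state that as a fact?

No, I can't. The broad expression is something I can state plainly, but its cause is unknown. The markers might sit mostly on progenitors and spare the rare engrafting cells, or they might be on stem cells as well. To claim commitment or engraftment, I would need to sort the fractions and test their function.

The practical consequence doesn't depend on the cause. Either antibody in a dump channel or depletion mix would target much of my CD34+ population, so both stay out, and I must check what is in any bought cocktail.

What would I need before excluding with them? I would have to count the phenotypic stem cells at risk. I'd block Fc receptors on an aliquot, then stain for viability, CD34, CD38, CD45RA, CD90 and CD49f, ideally with CD201 and GPI-80. Titrated CD66c and CD33 would each get a channel, since pooling hides their separate effects.

My cutoffs would come from fetal fluorescence-minus-one tubes, as I can't presume that the bulk of the cells is negative. Adult mononuclear cells would do as a mature-subset reference, though they mostly lack the granulocytes that carry CD66c.

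For each donor, I'd plot the two markers within live CD34+CD38−CD45RA− singlets positive for both CD90 and CD49f, giving intensities with the percentages wherever staining is continuous. I'd count the loss to each gate and then to both together, directly, because the markers may track each other. Even a negligible loss would need a second donor and a recovery check after a small depletion.

To size the thaw, I'd divide the events I want by the product of viability, CD34 purity, recovery and my smallest gate's frequency among CD34+ cells. That gate could be the double-negative one.

I will sort on stem cell markers and write: "CD66c and CD33 are omitted from lineage exclusion because both are broadly expressed on these CD34+ cells, for reasons that remain unknown."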